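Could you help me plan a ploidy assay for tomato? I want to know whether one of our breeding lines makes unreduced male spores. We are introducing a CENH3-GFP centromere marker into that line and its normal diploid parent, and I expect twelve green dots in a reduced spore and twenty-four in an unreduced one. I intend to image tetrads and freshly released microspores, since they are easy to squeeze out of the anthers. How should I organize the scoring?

Establish which stage you can count before committing to young spores. In Arabidopsis, meiocytes, tetrad spores and new microspores typically display one green dot without any transgene. It is gone by the mid-uninucleate stage, and WOX2-driven CENH3-GFP can be counted in late uninucleate spores. Tomato may behave differently, and even the Arabidopsis results vary between laboratories. A similar dot in your material could add a false centromere or make a silent reporter look active.

Image untransformed tomato and the diploid reporter parent with identical settings, from tetrads to binucleate spores. You need a stage where untransformed spores lack dots, most reporter nuclei show twelve, and none exceed twelve.

At that stage, take whole-nucleus z-stacks of three replicates of at least 100 spores per line. Look for a group near twenty-four in the breeding line. Allow for undercounting, which in Arabidopsis probably reflects overlapping centromeres or incomplete reporter loading.

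Test late uninucleate spores first and use them if they pass. If no stage passes, revise the imaging or switch to chromosome spreads.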